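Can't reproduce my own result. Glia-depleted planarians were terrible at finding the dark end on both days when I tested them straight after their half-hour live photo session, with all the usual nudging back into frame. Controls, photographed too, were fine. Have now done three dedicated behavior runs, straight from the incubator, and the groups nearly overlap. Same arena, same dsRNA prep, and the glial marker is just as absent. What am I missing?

My best bet is that the photo session was part of the experiment. Glia-depleted planarians can find the dark almost normally when rested, yet be slow or fail after sustained light and agitation that controls tolerate. This would fit a role for glia in clearing transmitter or buffering ions during sustained activity, though that mechanism is unproven and your RNAi may also affect other tissues. The dedicated runs removed that challenge, so both results could be right.

Test this by splitting control and depleted animals into rested and mock-photographed groups, about 15 to 20 each, and recording a five-minute baseline. Recreate the original lamp, dish, duration and nudging, and keep the rested animals covered on the same bench. Run everyone at the original time of day, starting within a couple of minutes of treatment with no dark acclimation, and score the videos blind. You are looking for a larger drop from baseline in depleted animals than in controls. Retest at one hour and the next day, since recovery would argue against lasting injury.

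If the gap returns, standardize the challenge: try 20 minutes on an orbital shaker at 50 to 100 rpm, under a direct LED 25 to 30 cm away, easing off if controls suffer. Either ingredient alone may not be enough. To find out, try nudging under dim light, say one gentle brush stroke every 30 seconds, alongside light alone, which could leave depleted animals slow to recover their light sensitivity. Lamp heat comes third, so measure the water temperature and add a warming-only group if it rises more than a degree or two.

Score position every minute, speed and heading, keeping animals that never reach the dark end in the analysis. Slow but well-directed animals suggest a motor problem, whereas normal speed with poor direction suggests a sensory or processing problem. Your original photos may already show whether depleted animals became contracted or limp as the session went on.

If a faithful replay does nothing, compare days since RNAi, time since feeding and body size between experiments, because an equally absent marker does not guarantee the same physiological state. Then repeat with a fresh cohort on the original schedule. If that is also negative, treat the first result as unconfirmed.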